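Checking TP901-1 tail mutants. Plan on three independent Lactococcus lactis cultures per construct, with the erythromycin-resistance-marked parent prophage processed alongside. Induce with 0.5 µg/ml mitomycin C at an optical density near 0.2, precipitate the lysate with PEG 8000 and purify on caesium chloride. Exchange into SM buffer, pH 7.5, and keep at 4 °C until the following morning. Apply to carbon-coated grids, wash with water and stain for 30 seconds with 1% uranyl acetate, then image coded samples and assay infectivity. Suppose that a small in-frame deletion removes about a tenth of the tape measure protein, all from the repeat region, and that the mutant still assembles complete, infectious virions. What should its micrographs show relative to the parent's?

Negative staining shows where a particle excludes uranyl acetate, so the micrographs report the outlines of the head, tail tube and baseplate. The tape measure protein lies inside the tube and is read indirectly, through the number of major tail protein rings assembled around it. Because it acts as an extended, largely helical ruler, tail length should scale approximately with its length. The parent tail is roughly 120 to 135 nm long, depending on the endpoints chosen, so losing a tenth should remove roughly 12 nm, or about three rings. That is readily resolved.

Breakage of fragile mutant particles could also produce short tails. However, these samples spend one night at 4 °C in SM buffer at pH 7.5, with no freezing, and the acidic stain is applied briefly after adsorption, as it is for the parent. Caesium chloride and the water wash may damage some particles, but damage gives empty heads, detached tails, missing baseplates and irregular lengths. To mimic the deletion, it would have to remove the same short segment from most tails while leaving both head and baseplate attached, which is implausible.

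Stain depth, drying and tail curvature can shift apparent length, but probably by only a few nanometres when tails are traced along their contours between consistent landmarks. The parallel parent preparations share these effects, and head diameter provides an internal check on scale. If the deletion had no effect on length, intact mutant and parent tails would give overlapping distributions with the same mean and ring count.

The mutant micrographs should therefore show complete virions with normal heads, tail width and baseplates, but with tails uniformly about 10% shorter than the parent's. Measurements from the head-tail junction to the top of the baseplate should form a narrow distribution shifted down by roughly 10 to 14 nm.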